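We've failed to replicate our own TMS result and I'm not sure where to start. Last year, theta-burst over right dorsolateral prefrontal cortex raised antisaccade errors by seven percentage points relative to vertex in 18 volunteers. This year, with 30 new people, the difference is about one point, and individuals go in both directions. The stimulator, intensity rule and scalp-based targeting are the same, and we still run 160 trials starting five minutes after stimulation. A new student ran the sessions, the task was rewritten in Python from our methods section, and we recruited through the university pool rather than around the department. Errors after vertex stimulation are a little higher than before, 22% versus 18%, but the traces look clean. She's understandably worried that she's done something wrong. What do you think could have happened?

My best bet is that the first study overestimated a small effect. With 18 people, only large estimates reach significance, and theta-burst responses vary considerably between individuals. Nothing you describe suggests that your student did anything wrong, and I'd tell her so now.

Start by putting both datasets through the same scoring code and testing the study by stimulation interaction. Seven points and one point may be statistically compatible, and 22% versus 18% at vertex is unremarkable between samples. Then check three possible real differences, in this order.

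- The rewrite may have changed the task. Methods sections often omit details of gap timing, foreperiods, brightness, feedback and practice. Run both versions side by side, ideally with a photodiode, and compare vertex latency distributions. If those differ, compare pooled curves of accuracy against time from target to saccade, keeping fast responses, since similar error rates can hide different mixes of reflexive glances and rule lapses. These don't separate cleanly in every task, so check where each curve levels off before calling errors lapses. Check total duration too, since slower pacing could push trials beyond the strongest after-effect. Restore the original settings if they differ.
- The volunteers may differ. Departmental recruits are often practised and steadier, whereas newcomers can improve enough between sessions to obscure an effect. Look at session order and counterbalancing in both studies, and add a practice visit if learning is substantial.
- Unwritten stimulation habits may differ. Have both operators independently mark the site, position the coil and measure threshold on three or four people. Compare delivered intensities from the logs as well. Scalp targeting is imprecise in anyone's hands, so use neuronavigation next time if you can.

If the estimates are compatible and these checks find nothing, report both studies with a pooled estimate, which will be around three points and possibly still optimistic. Avoid sorting people into responders and non-responders, because with 160 trials per condition, sampling noise alone gives each person's difference a standard error of about 4.5 points.

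If you need a decisive answer, preregister a study powered for three points. That means roughly 60 to 90 people if the standard deviation of the differences is 8 to 10 points.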